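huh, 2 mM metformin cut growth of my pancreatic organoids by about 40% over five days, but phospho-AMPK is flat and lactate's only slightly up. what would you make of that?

I'd read that as partial complex I inhibition, enough to slow growth without causing an energy crisis. Cells can keep their ATP up while running short of the NAD+ they need to make aspartate and nucleotides, so flat phospho-AMPK and slightly higher lactate fit well. Check how you normalised the lactate, too. If it's per well, a small rise from 40% fewer cells could be a substantial increase per cell.

The next possibility is that you missed the AMPK response. It may have faded by day five, and a long recovery from Matrigel can activate AMPK in the controls and hide a difference. Sample at about 2, 6 and 24 hours, lyse the domes directly with phosphatase inhibitors, and blot phospho-ACC Ser79, which is often more sensitive. An hour with 100 µM A-769662 makes a useful positive control. An effect outside complex I comes third, and could contribute even if respiration falls, since millimolar metformin can also slow cells that lack the complex.

The most informative next experiment is a rescue. Run 0, 0.5, 2 and 5 mM metformin with and without 1 mM alpha-ketobutyrate, which regenerates NAD+, and add an arm with 10 to 20 mM pH-adjusted aspartate. Advanced DMEM/F12 already contains about 1 mM pyruvate, which blunts metformin's effect and could mask a rescue, so use a pyruvate-free base if your organoids tolerate it. Greater sensitivity without pyruvate, reversed by adding it back, would strongly support the redox explanation. Measure growth by imaging or DNA content, since metformin can distort ATP and tetrazolium readouts.

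If that's ambiguous, measure oxygen consumption and aspartate at 24 hours. Include FCCP, since metformin can suppress basal respiration well before it fully blocks complex I. The most decisive fallback is expressing yeast NDI1, which bypasses complex I and should restore growth if that's the target. Alternatively, treat NDUFS3 knockouts grown with pyruvate and uridine, where any further slowing points to another target.

Bear in mind that 2 mM is roughly a hundred times typical patient plasma levels, so this tells you more about mechanism than about likely clinical response.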